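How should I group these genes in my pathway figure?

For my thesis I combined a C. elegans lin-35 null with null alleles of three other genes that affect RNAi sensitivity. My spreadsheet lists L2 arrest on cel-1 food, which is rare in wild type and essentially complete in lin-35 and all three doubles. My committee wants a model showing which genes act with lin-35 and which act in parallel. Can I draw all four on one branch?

Your lin-35 strain is already at the ceiling, so these counts cannot assign branches. It may nevertheless be barely above the arrest threshold: swapping one third of the food for vector can nearly eliminate arrest, and halving may overshoot. Evidence for that window is slim, so pilot 100%, 85%, 75%, 67% and 50% cel-1 culture in density-matched empty-vector culture. Keep the strongest mix leaving lin-35 at about 5–20% arrest, then retest singles and doubles together. A double clearly above both its parents supports drawing a parallel branch.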